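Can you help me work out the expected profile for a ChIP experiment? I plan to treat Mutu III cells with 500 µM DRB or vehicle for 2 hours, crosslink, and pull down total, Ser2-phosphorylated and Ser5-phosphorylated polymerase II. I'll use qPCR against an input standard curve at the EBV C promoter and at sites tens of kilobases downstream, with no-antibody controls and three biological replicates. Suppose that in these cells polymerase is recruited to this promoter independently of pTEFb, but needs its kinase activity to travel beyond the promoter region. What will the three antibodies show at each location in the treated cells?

I start with what DRB inhibits, which is chiefly CDK9, the kinase of pTEFb. On your assumption, polymerase can still reach the C promoter but cannot enter productive elongation. Serine 5 phosphorylation near the start site comes largely from CDK7 in TFIIH, while serine 2 phosphorylation depends heavily on CDK9.

Since 500 µM is a high dose, I wonder whether it could also disrupt initiation complex assembly, emptying the gene for a different reason. That would require a substantial loss of polymerase recruitment. DRB is a kinase inhibitor, and assembly does not need CTD kinase activity, so I think this unlikely. The total polymerase signal at the promoter would reveal it anyway. Partial inhibition of CDK7 is more plausible and could trim the serine 5 signal, without changing the contrast between the promoter and downstream sites.

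I also need to allow for polymerases already past the pause, since these keep moving in DRB. At roughly 2–4 kb per minute, they would cover tens of kilobases in well under an hour. Two hours is therefore ample to clear your downstream sites.

At the C promoter in treated cells, I expect total polymerase to be retained, at around the vehicle level or possibly higher as paused enzyme accumulates. The serine 5 signal should remain clearly present, though perhaps somewhat reduced per polymerase, while the serine 2 signal should fall from its already modest level towards background. Tens of kilobases downstream, all three signals should drop towards the no-antibody background. The downstream loss of serine 5 would reflect the absence of polymerase itself, so I would not read it as evidence that pTEFb phosphorylates that residue.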